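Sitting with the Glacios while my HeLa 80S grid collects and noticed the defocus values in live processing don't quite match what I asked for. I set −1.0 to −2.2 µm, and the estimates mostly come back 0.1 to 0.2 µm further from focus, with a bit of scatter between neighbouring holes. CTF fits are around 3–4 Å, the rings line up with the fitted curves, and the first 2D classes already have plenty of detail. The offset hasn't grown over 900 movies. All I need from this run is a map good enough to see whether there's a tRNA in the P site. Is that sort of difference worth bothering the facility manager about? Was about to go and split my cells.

No, that's normal, so go and split your cells. An offset of 0.1–0.2 µm is routine, because autofocus measures on the foil beside the holes and the grid is never perfectly flat. Processing uses the fitted defocus, so missing the requested value costs you nothing.

With 3–4 Å fits and detailed classes, you're well on course to see a P-site tRNA, which is clear even at 6–8 Å. If it looks weak in the consensus map, run a focused 3D classification around the tRNA sites before calling it absent, since HeLa preps often contain many idle 80S.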